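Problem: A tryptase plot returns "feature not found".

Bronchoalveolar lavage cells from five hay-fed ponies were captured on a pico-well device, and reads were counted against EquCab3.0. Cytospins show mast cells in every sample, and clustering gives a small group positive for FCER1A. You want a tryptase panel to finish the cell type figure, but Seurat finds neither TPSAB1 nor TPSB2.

The usual response is to search unnamed loci and then blame filtering or dropout. This overlooks counts stored under another gene's valid name. Horse tryptase appears to be labelled RET, reportedly in NCBI release 103.

1. Confirm the cluster using FCER1A together with MS4A2, GATA2, HPGDS and LTC4S.
2. Sort its markers by fold change and inspect implausible names, starting with RET.
3. Translate the candidate from your own reference, since releases differ, and align it with human tryptases. Require high homology and the catalytic triad of histidine, aspartate and serine. Expect roughly 275 residues, whereas genuine RET has roughly 1,100.
4. If it matches, run `FeaturePlot(obj, features = c("RET", "MS4A2", "FCER1A"))` and check that the signals overlap.
5. Title the panel "tryptase (annotated as RET)" and amend the mapping before pathway or orthologue work.

This identification is indirect and cannot resolve TPSAB1 from TPSB2. Check abundance against the cytospins, because sequencing tends to lose mast cells and looser filters are unlikely to restore them.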